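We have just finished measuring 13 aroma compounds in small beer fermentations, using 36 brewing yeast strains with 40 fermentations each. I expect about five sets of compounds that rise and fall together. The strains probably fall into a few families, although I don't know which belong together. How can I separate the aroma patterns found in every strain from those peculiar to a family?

Let a joint model show how many patterns can have identical loadings with little loss of fit. Matching strain-by-strain PCAs at .95 congruence would discard real matches, since estimation noise survives even the best rotation.

1. Autoscale each strain's data, Xᵢ. Choose the number of families from a scree plot of models with nothing common.
2. Give family k loadings [C, Bₖ], comprising 5−s universal and s family columns. Begin with pooled components for C and family residual components for Bₖ.
3. Obtain scores as √40·UVᵀ, where UDVᵀ is the SVD of Xᵢ[C, Bₖ]. Re-estimate C by regression across all strains, and Bₖ within its family. Cycle, moving strains to whichever family fits best, until stable.
4. Keep the best run from 25 random groupings plus the nothing-common grouping.
5. Repeat for s = 0 to 5. Pick the s whose gain in explained variance is largest relative to the next gain, checking both extremes by eye.

Rotate C alone to name your universal patterns. Examine adjacent models too, because similar family patterns can pass as universal.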